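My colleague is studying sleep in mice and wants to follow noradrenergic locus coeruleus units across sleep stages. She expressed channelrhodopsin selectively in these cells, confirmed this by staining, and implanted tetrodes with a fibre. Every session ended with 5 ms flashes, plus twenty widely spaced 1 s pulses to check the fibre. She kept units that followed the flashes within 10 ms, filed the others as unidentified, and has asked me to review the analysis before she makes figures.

Reclassify every unit from the 1 s pulses she already has. Pair each pulse's spike count with that of the previous second, run a paired permutation test, and tag consistent increases at p < 0.01 whose waveforms resemble the unit's spontaneous spikes. Units that ignored the flashes qualify equally.

Her present cutoff mostly sorts cells by photocurrent. Locus coeruleus membranes charge slowly, so a weak expresser may need tens of milliseconds or longer to fire. In retrogradely labelled rats, expect such a cutoff to drop a third to a half of excited cells, although that figure is tentative and hers may differ. Filing them as unidentified loses them just the same. The cutoff guards against indirect excitation, which seems unlikely with her selective expression because these cells appear to inhibit untransduced neighbours.

That evidence comes from rat slices, and reports from other groups conflict, so she should check it in mice. Since light could wake an animal, she should look for unresponsive units beside tagged ones and run opsin-free controls. Recording untransduced cells in slices would test for indirect excitation directly.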